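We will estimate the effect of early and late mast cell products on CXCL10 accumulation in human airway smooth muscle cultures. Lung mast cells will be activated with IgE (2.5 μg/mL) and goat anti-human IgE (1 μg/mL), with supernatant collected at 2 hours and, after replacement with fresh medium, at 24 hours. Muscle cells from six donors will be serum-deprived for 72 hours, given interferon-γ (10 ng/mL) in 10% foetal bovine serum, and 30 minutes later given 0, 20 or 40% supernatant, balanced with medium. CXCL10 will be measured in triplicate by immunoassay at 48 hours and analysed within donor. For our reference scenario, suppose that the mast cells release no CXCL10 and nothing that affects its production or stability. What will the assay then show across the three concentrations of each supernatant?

Your assay responds to anything that bridges its capture and detection antibodies, which here should be CXCL10 accumulated over 48 hours. With inert mast cell products, every well still contains muscle cells driven by the same interferon-γ, so the baseline will be substantial. The question is whether anything else changes with the supernatant fraction.

The activating reagents do come along. If neither is washed out, 40% early supernatant delivers at most 1 μg/mL IgE and 0.4 μg/mL anti-IgE, with much less in the late supernatant after the medium change. Airway smooth muscle can express IgE receptors, so a direct effect is possible and would resemble an early mast cell product. However, expression is low and variable, and that signal would have to shift CXCL10 appreciably against a strong interferon stimulus already under way. I would expect any contribution to be small beside that response. Cell-free medium incubated with both reagents would be a useful check if you later see an early effect.

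Those antibodies are also unlikely to create or hide signal in the assay. Neither recognises CXCL10 or should bridge the assay antibodies, and both are diluted and then washed away with a large excess of serum protein.

Finally, supernatant could dilute the stimulus or replace fresh medium with spent medium. Balancing the volumes takes care of dilution, provided you use the mast cells' culture medium so that serum matches. With at least 60% fresh medium and no more than a day of conditioning, depletion should be minor.

You should therefore see essentially the same CXCL10 at 0, 20 and 40% for both the 2-hour and 24-hour supernatants. Absolute concentrations may differ considerably between donors, but each donor's values should sit near 100% of their own interferon-only control, with no consistent dose trend.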